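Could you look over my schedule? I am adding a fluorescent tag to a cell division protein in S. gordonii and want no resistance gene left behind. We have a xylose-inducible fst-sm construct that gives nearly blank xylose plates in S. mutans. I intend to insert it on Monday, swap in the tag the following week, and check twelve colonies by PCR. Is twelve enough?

One repressor residue can decide whether this cassette selects at all. XylR(A7T) gives roughly thousandfold selection in S. gordonii and XylR(A7S) essentially none, although both excel in S. mutans. Twelve colonies could therefore all be unedited.

Sequence your construct first and obtain A7T if necessary. Because the evidence covers one S. gordonii strain, compare your variants at your tagging site. Plate dilutions of several clones with and without 1% xylose, and attempt the swap only with normal uninduced growth and at least a thousandfold drop. If counts barely fall, switch variants.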